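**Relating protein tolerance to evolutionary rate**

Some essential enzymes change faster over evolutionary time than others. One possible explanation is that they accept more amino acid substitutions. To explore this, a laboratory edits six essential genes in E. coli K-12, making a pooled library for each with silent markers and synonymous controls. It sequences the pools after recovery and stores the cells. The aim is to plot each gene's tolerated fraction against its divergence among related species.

The plot is meaningful only if the fractions measure the same thing for every gene. Just after recovery, they may not. Damaging variants can still be present, perhaps sustained by spare enzyme capacity, and their rate of loss depends on the gene. This uneven inflation can create or conceal a relationship with divergence. As no general correction is established, the libraries must be grown until dropout has settled in all six.

Begin by recording the proportion of synonymous controls detected after recovery, which estimates editing coverage. Grow each library overnight and sample it as generation zero. Divide it among three cultures, dilute before OD600 exceeds 0.5, and carry forward about 1,000 edited cells per variant. Unedited cells may be the majority and do not count towards this number.

Each passage contributes log2(final OD/starting OD) generations. Sequence at cumulative totals of 5, 10 and 15, keeping depth per variant similar. Exclude reads that lack the substitution's silent markers, since they may be sequencing errors.

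Next, graph the fraction of edits below about ten reads against generations. **Use one endpoint at which the curves for all genes have largely flattened.** Fifteen generations is a planning figure with a narrow evidence base, and a rising curve calls for further passages. At the endpoint, calculate:

Tolerated fraction = substitutions still present / substitutions designed.

Report its decrease from the post-recovery value. Because prolonged competition also removes viable slow growers, examine variants with five or more initial reads by regressing log frequency on generations, using inverse Poisson variance weights. Subtract the modal slope and flag strongly negative survivors as impaired or still being lost.

Confirm depletion at catalytic residues and agreement between independently constructed libraries, and test unexpected survivors as individual strains. Only then plot the endpoint fractions against divergence.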